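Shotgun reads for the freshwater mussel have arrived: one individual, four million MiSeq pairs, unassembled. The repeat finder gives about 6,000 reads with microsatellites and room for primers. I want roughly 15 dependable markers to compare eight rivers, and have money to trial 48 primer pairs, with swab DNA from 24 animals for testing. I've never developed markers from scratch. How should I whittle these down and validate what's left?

I'd filter hard on the computer, screen 48 pairs cheaply, and buy labelled primers only for the survivors. Fifteen is achievable but tight, because bivalves are prone to null alleles.

Trim adapters and poor bases, merge overlapping pairs, and use QDD to collapse duplicates and flag multicopy sequences. Discard candidates whose flanks resemble transposons or are unusually abundant in the full read set. Favour perfect tetranucleotides and trinucleotides with about 7 to 15 repeats, which balance variability and easy scoring. Add dinucleotides if you run short.

Different reads can cover the same or neighbouring repeats, giving markers that are inherited together and count one locus twice. To catch any that QDD missed, BLAST your shortlisted reads and their mates against each other with repeats masked, and keep one candidate per overlapping group.

In Primer3, aim for primers of 18 to 24 bases, melting near 60°C, with 40 to 60% GC, at least 20 bases from the repeat. Spread products over 100 to 300 bp to suit swab DNA and multiplexing. An M13 tail on each forward primer lets them share one fluorescent primer.

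Try all 48 on four animals and a blank, annealing at about 56°C, and check on agarose. Include the sequenced individual if you can, since success in that animal alone suggests poor swab DNA or primer mismatches. Run the clean pairs on all 24 by capillary, ideally with animals from all eight rivers. Keep loci with at least 90% amplification, roughly four or more alleles, and no more than two per animal. Repeat at least eight animals blind, aiming for under about 2% genotype disagreement.

Don't reject loci on Hardy-Weinberg tests of pooled rivers, because population structure also produces heterozygote deficits. Instead, carry 18 to 20 loci into the main survey, with about 30 animals per river, and test equilibrium, linkage and nulls within rivers using Genepop and FreeNA. One locus with deficits across rivers suggests nulls, while deficits at most loci suggest poor DNA, inbreeding or mixed populations. Two markers associated in several rivers may be linked even without overlapping reads, so keep the more reliable one.

If too few survive, redesign primers for variable loci with nulls first. Twelve clean markers will serve you better than fifteen with three doubtful ones.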